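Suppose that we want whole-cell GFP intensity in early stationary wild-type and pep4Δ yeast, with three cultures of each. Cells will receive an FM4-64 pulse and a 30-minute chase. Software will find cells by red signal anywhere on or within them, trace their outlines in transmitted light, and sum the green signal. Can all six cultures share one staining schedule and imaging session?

One short wait is being applied to aged and mutant cells, which can make a delayed event seem absent. Prion-infected brain slices from normal mice, for example, look undamaged at an endpoint adapted from faster-degenerating ones. FM4-64 is indeed delayed here: early stationary wild type is given about 3 hours to label its vacuole, and pep4Δ is slower again.

To mislead us, however, the measurement must depend on the dye having arrived. This software accepts red signal anywhere, so a cell with dye in its plasma membrane or endosomes is still found. Neither its outline nor its green intensity comes from the red channel.

Stain all six cultures together, keep the 30-minute chase, and image them in one session with identical settings, treating each culture as one replicate.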